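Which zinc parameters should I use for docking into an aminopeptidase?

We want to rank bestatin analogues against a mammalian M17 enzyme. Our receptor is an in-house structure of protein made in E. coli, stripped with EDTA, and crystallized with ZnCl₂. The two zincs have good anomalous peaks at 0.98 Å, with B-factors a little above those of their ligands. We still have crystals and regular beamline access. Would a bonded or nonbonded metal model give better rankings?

Establish that the ions are zinc before choosing either, because your parameters and poses depend on the element. M17 enzymes can retain manganese from E. coli at both sites despite EDTA and added zinc. Evidence on how commonly this happens is thin, so test your own crystals. Manganese modeled as zinc merely raises the B-factor or lowers the occupancy, and it too scatters anomalously at your wavelength.

Take a fluorescence spectrum of a back-soaked crystal, looking at 5.90 keV for manganese and 8.64 keV for zinc. Then measure that crystal at 0.98 and 1.305 Å, on opposite sides of the zinc edge, leaving Friedel pairs unmerged. Make anomalous maps with model phases and matching resolution limits, using any sulfur peaks for calibration.

A long-to-short wavelength peak ratio near 0.2 supports zinc. A ratio near 1.6 fits manganese, provided fluorescence excludes iron, cobalt, nickel, and copper. Anything between may be a mixture.

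Re-refine with the supported element, then dock with nonbonded parameters suited to it so that inhibitor coordination can vary. Check separately which metal your assay enzyme contains.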